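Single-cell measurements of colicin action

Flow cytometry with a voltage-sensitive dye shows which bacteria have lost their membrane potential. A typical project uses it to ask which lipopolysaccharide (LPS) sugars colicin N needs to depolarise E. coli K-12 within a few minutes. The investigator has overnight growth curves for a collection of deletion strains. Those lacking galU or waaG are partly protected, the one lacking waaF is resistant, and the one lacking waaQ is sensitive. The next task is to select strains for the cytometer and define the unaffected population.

Select strains by the step each enzyme performs, then validate them on the cytometer. It is tempting to treat all glucose-pathway deletions as receptor-free, but removing a supplier may leave some sugar on the surface. In potassium efflux, ΔgalU behaves almost like wild type, while ΔwaaG is silent. Growth can also hide a contribution, since ΔwaaQ looks sensitive yet releases potassium at an intermediate rate. A gate drawn around treated ΔgalU cells could therefore label depolarised cells as unaffected.

1. Sort the genes into backbone transferases (waaF and waaG), branch modifiers (waaQ) and precursor suppliers (galU).
2. Take negative controls from transferases acting at or before the sugar of interest. Prefer ΔwaaF, which also resists in growth assays, and include ΔwaaG for short exposures.
3. Calculate the dose in moles as molecules per cell multiplied by cell number and divided by 6.022 × 10²³. Pilot every strain at the intended dose and exposure time.
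4. Equilibrate washed, mid-log cells with dye at 37°C until the signal is stable. Avoid high salt, which interferes with colicin binding to LPS. Give every strain its own untreated and chemically depolarised samples, because LPS truncation can change dye uptake.
5. Add colicin and follow the depolarised fraction. Zero it at addition, subtract untreated drift, and divide each mutant's initial slope by the parent's.
6. Classify strains from at least three independent runs. Accept a negative control only when it is indistinguishable from its untreated sample.
7. If a supposedly receptor-free strain responds, compare it with the corresponding transferase deletion and analyse its LPS before ruling out the sugar.

The expected rankings rest on efflux with one colicin at one low dose, so the pilot must establish whether they carry over. Not every supply mutant need be leaky, and the disagreement with growth is only partly understood.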